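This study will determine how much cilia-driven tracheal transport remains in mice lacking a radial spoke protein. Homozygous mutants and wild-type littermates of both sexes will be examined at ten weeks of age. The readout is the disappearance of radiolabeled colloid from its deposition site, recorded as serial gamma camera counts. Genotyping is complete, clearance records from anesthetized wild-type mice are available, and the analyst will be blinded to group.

**Primary endpoint.** Retained ciliary transport will be 100 × mean mutant slope/mean wild-type slope, with tracer delivered and imaged immediately after euthanasia in both groups.

**Rationale.** Expiratory airflow under anesthesia can sustain roughly 80% of normal clearance despite immotile cilia. Once breathing ends, clearance without functional cilia approaches zero, whereas normal clearance is largely preserved. No airflow baseline will be subtracted from live data, because airflow matters greatly when cilia fail and little otherwise.

**Acquisition.** Death by ketamine/xylazine overdose will be confirmed, and work will proceed with a minimal, uniform delay. Bodies will remain horizontal at 37°C with airways intact. Following placement of subcutaneous radioactive alignment markers, about 150 nL of technetium-99m sulfur colloid (about 10 µCi) will be deposited slowly near the tracheal bifurcation. Acquisition will start within about 30 seconds, last 15 minutes and omit the stomach.

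**Calculation.** Each frame will be converted to percent cleared, defined as 100 × (1 − remaining counts/initial counts). Slopes will be fitted over the first five minutes, provided control curves confirm that this captures the fast phase.

**Validation.** Because evidence across laboratories is inconsistent, a pilot must show negligible postmortem clearance in mice with known immotile cilia and near-live clearance in wild types, typically 8–11% per minute depending on site. Slow controls will trigger a review of temperature, timing and cannula damage.

**Sample size.** Variance will come from the pilot. Complete immotility will be modeled as a nearly 100% deficit for the primary endpoint, but only about 20% for any live comparison.

**Secondary endpoint.** Total clearance will be assessed in separate breathing mice, with anesthetic and posture standardized and individual breathing rates recorded, since each can alter the apparent deficit.

**Interpretation.** Conclusions will be confined to proximal airways, and intermediate values will not be assumed proportional to ciliary function.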